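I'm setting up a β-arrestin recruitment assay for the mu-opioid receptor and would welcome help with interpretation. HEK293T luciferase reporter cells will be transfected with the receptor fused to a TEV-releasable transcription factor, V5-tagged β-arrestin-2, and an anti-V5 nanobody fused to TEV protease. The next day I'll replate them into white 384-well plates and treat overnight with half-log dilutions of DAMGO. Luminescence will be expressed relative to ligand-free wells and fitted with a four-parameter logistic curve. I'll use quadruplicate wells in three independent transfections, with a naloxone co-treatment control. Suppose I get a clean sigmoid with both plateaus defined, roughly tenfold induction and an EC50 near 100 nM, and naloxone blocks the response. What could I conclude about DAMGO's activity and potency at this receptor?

Let's follow the signal: DAMGO activates the receptor, arrestin arrives carrying the nanobody and protease, and cleavage releases the transcription factor. The tag and nanobody could hinder recruitment or deliver protease inefficiently. But a severe defect should leave us a weak response, and we have tenfold induction with both plateaus. A modest potency shift remains possible, as with any engineered reporter, but it would not create naloxone-sensitive agonism.

Next we consider what the medium and plastic do overnight. Peptides can be degraded or adsorbed, and we would need to lose about two thirds of the DAMGO to shift the curve by half a log. Its D-alanine, N-methylated residue and modified terminus resist peptidases, and it is fairly hydrophilic, so losses that large are unlikely.

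Could DAMGO raise luminescence by another route, or naloxone simply suppress the reporter? Neither is a plausible general effect at ordinary concentrations, and a saturable response blocked by an opioid antagonist points strongly to the transfected receptor.

We can conclude that DAMGO is an agonist that drives β-arrestin-2 recruitment to this mu-opioid receptor construct, with an EC50 near 100 nM, a reasonable value for this readout. We should report that as potency in this overnight assay, since it depends on expression and accumulated reporter signal. It is not a binding affinity or a G-protein potency, and the tenfold induction describes the assay window rather than intrinsic efficacy.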